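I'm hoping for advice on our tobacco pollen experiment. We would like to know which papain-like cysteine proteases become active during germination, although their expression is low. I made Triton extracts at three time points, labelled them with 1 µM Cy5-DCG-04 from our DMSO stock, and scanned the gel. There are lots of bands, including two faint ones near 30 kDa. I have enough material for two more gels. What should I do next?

Treat your probe with 10 mM NaOH in 10% DMSO for one hour, immediately before use. This turns the supplied ethyl ester into the free acid. In extracts as poor in protease as yours, the ester can produce mostly nonspecific bands, and repeating the same labelling would reproduce them. Prepare it at 100 µM, then dilute a hundredfold into extract at pH 5.5 with DTT. Evidence is limited and individual proteases may differ, so spend one gel comparing treated and untreated probe, with and without E-64. Follow only the competed bands through germination.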